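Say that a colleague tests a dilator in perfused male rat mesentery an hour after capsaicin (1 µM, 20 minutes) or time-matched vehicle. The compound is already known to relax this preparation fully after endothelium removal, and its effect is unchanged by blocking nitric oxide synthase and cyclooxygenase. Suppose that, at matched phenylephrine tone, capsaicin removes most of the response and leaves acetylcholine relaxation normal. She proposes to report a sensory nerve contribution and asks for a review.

Her interpretation is reasonable. Capsaicin pretreatment becomes misleading when a dilator needs endothelial nitric oxide (NO). In this bed, the CGRP that capsaicin releases from sensory nerves suppresses that NO, and by one hour a prostanoid disguises the loss in the acetylcholine response. An endothelial dilator can then appear to be neural.

Her compound works fully without endothelium and needs neither NO nor prostanoids. Losing endothelial NO therefore removes nothing that it depends on, and the replacement prostanoid is not part of its action either. No additional control is needed for this question.

The rest of the design is sound. Time-matched vehicle accounts for the solvent and the age of the preparation, and matched tone makes the pressure falls comparable. She should express each fall as a percentage of the phenylephrine-induced rise, compare the groups with one value per rat, and give the difference with its confidence interval. She can then report, as planned, that capsaicin-sensitive sensory nerves contribute to the dilation.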